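When you compare ATP-evoked calcium peaks in immortalized mouse APOE3 and APOE4 astrocytes, ordinary imaging saline erases the genotype difference. In 10% fetal bovine serum (FBS), APOE4 peaks are about 2.5 times as high. Within 2-5 minutes without serum, APOE3 peaks rise to match them while APOE4 peaks stay unchanged, so recording in saline gives a false negative.

Serum's lipoprotein fraction holds APOE3 peaks down, though the active molecule is unknown. In serum-free saline, APOE3 cells admit more calcium and release more from the endoplasmic reticulum. Lipoprotein-deficient serum and serum-free B27 medium also hide the difference, and the rise persists overnight in B27. Five minutes back in complete serum brings APOE3 peaks down again.

Saline is still adequate for measuring ATP peaks in the APOE4 line alone, or for detecting its lower resting calcium and longer responses, which show in either bath.

The bath effect is established only for ATP in one pair of lines. Keep serum present for noradrenaline and acetylcholine too, since both give larger APOE4 responses in it. In serum-supplemented hippocampal slices, APOE4 astrocytes have larger ATP responses than APOE3 astrocytes in male mice but not females, so analyze the sexes separately.

For slices, other lines, or primary or stem-cell-derived astrocytes, first compare both genotypes in your usual saline with and without 10% FBS, across three passages or preparations. Allow five minutes for cultures and longer for slices to equilibrate. If the genotype gap changes, report both conditions, because which better represents the brain is unknown. If it does not, and the dye is not saturated, keep your saline.

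For the immortalized pair, set up the comparison as follows.

1. Record in DMEM with 10% FBS, which preserves the peak difference. Phenol-red-free medium at pH 7.4 is a conventional choice.
2. After dye loading, one conventional routine is to wash two or three times in this medium and allow 20-30 minutes in it for de-esterification.
3. Record a baseline, apply 100 µM ATP, and measure the peak rise above rest.
4. Treat lipid withdrawal as a separate condition. Move sister coverslips into saline or medium with lipoprotein-deficient serum for 2-5 minutes before recording, and return some to complete serum for five minutes as a reversal control.

For the main comparison, keep 10% FBS in every wash, the perfusate and the ATP solution.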